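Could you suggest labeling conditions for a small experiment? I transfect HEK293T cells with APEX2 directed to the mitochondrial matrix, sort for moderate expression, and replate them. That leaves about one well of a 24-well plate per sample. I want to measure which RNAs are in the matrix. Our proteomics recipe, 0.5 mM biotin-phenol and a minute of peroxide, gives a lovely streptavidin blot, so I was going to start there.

With so few cells, switch to biotin-aniline and use 5 mM. Your proteomics concentration sacrifices RNA yield. Biotin-phenol at 5 mM would make the blot lovelier still, but it brings down substantially more RNA from outside the matrix. Concentrated biotin-aniline keeps its selectivity and by itself hardly affects viability, though the full peroxide reaction is toxic.

Give the cells probe in medium for half an hour at 37°C, then 1 mM hydrogen peroxide for 10 seconds. Stop with three washes containing 10 mM ascorbate, 10 mM azide and 5 mM Trolox. Isolate RNA straight away, digest the DNA, save some input and bind the rest to streptavidin.

Include 0.5 mM biotin-aniline wells the first time, because direct evidence for the dose effect rests on the L242F variant and your gain may differ. Assay MT-ND1 and nuclear XIST by RT-qPCR, expressing each as a percentage of input. Adopt 5 mM if MT-ND1 recovery improves and MT-ND1 recovery divided by XIST recovery does not fall.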